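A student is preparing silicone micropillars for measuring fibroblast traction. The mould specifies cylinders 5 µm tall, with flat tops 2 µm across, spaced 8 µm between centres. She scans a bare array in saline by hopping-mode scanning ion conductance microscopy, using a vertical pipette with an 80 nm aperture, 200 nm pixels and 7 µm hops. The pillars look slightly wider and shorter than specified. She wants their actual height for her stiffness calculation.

**1. When can a vertical scan miss a tall feature, and does that apply here?**

The instrument records a height when the ion current falls to the setpoint. A wall nearly parallel to the pipette barely obstructs that current. If the walls are within a few degrees of vertical, and the apex is no wider than the aperture and well below the pixel spacing, the pipette can continue to the substrate. Such features may need a tilted approach to appear at all.

These pillars have vertical walls, but their flat tops are 2 µm across. That is 25 aperture diameters and ten pixels. Each top faces the pipette squarely and stops it just as the floor does, so the vertical scan is suitable.

**2. How should she obtain the height?**

She should first confirm that the hops clear the pillars, which 7 µm does for a height near 5 µm. She then fits a plane to the open floor and subtracts it from the whole image. For each pillar, she takes the median of the central top pixels and subtracts the median of the nearby floor, leaving out the edges in both cases. She repeats this in several fields and reports the mean and spread. A known step standard provides a check on the height calibration.

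**3. Does the extra width cast doubt on the result?**

It does not. The pipette has a finite outer width and responds to a rim before it is centred over the pillar. This ordinary broadening moves the apparent edge outward while leaving the central plateau at its proper height. If the calibration is sound, she should accept that the pillars are shorter than specified and use the measured height. The diameter for her calculation should come from a separate measurement, such as electron microscopy.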